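Biochemists would expect a detergent gel to strip DNA from proteins fixed with glutaraldehyde, which barely reacts with the double helix. Nevertheless, short labelled DNA travels through cold gels with fixed assemblies of the protein p53. Whether it is bonded or trapped is unknown. A treatment's reputation for removing things can be a poor guide to what remains visible.

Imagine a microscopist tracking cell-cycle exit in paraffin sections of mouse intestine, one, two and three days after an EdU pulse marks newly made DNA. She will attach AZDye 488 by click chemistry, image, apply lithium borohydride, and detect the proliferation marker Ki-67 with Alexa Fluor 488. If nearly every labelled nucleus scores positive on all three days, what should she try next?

Before extending the experiment, she should examine the step meant to wipe the slate, since labels can come through such steps intact. Her borohydride is the detergent gel, and her EdU dye the unexpected passenger. Glowing on in the second image, it would make cells that had stopped dividing seem active.

This dye does persist. Clicked to EdU, AZDye 488 withstands even two treatments, though similar dyes on antibodies fade. The difference is unexplained, and it leaves her double positives uninterpretable.

She should take an adjacent section and stain Ki-67 in a well-separated colour. If the antibody must be green, she should photograph it first, bleach, check that it has vanished, and click last. Bleaching beforehand does the click no noticeable harm.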